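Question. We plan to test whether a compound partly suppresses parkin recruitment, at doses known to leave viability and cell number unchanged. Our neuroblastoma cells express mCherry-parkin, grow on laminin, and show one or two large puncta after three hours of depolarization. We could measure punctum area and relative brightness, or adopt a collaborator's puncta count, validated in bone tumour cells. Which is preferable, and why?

Model answer. Toxicity is the obvious concern, but these doses do not affect survival. More important is that one option enumerates objects which are themselves collections. A collection scores once whether full or depleted, so its contents can change unseen. Likewise, a clump of staphylococci grows into just one colony, which is probably why an enzyme that splits clumps can mask extra killing by an antibiotic.

Each large punctum is such a collection of parkin-coated mitochondria. Partial suppression can leave it in place with less parkin, and the collaborator's score would suggest that the compound does little. A good positive control offers no protection, since it tests only whether puncta appear.

The first option is preferable whenever puncta are few and large. Calculate total punctum area per cell, and mean punctum fluorescence over mean fluorescence in the rest of the cytoplasm. Specify both beforehand, and test several doses on independent plates. Lower area and intensity would support reduced recruitment at three hours, even with unchanged counts.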